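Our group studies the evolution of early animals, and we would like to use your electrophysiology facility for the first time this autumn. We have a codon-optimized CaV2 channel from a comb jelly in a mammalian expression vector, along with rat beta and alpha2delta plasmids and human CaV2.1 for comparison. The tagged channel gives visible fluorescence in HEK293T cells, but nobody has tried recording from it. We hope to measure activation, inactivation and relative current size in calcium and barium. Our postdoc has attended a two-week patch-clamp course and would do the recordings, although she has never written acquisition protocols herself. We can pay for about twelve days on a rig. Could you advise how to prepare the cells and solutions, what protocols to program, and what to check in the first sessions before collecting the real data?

I'd spend two days training on CaV2.1 and two establishing whether the comb jelly channel conducts, since fluorescence doesn't prove surface expression. Book the other eight for later.

Transfect channel, beta and alpha2delta at equal molar ratios, including subunit-only controls. After overnight expression, move cells to 28 to 30 °C for one to three days, replating sparsely several hours before recording.

For the bath, use (mM) 140 TEA-Cl, 5 calcium or barium chloride, 1 magnesium chloride, 10 HEPES and 10 glucose, pH 7.4, about 305 mOsm. Internally, use 120 cesium methanesulfonate, 10 CsCl, 10 EGTA, 10 HEPES, 4 MgATP and 0.3 GTP, pH 7.2, about 290 mOsm.

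Program protocols beforehand and test them on a model cell. Hold at -100 mV. For activation, apply 50 ms steps (longer if the current hasn't peaked) from -80 to +60 mV with P/4 subtraction. For inactivation, use five-second prepulses from -120 to +20 mV before a test at the peak voltage, every 30 seconds. Sample at 50 kHz and filter at 5. Compare calcium and barium curves within cells, alternating the order.

Initially, check for gigaohm seals with 2 to 4 megohm pipettes, access below 10 megohms compensated 70 to 80%, and currents stable for ten minutes in each ion. If only CaV2.1 works, try 20 mM barium, holding at -120 mV, then an untagged construct or the comb jelly's own subunits.

Rarely, barium currents alone shrink with successive pulses despite longer rests, distorting curves and ratios. If so, 50 ms at -200 mV immediately before every test step may help. If peaks stabilize and seals hold, use it for activation and amplitude comparisons in both ions and channels.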